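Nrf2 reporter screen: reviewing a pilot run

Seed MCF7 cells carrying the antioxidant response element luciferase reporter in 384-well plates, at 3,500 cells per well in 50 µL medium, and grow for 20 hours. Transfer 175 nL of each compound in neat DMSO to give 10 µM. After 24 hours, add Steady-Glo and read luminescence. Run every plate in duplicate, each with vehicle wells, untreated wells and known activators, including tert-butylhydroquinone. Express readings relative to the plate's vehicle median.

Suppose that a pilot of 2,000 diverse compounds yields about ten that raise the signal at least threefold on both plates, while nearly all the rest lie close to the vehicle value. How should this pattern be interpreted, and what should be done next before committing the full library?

Your transfer gives 0.35% DMSO, which MCF7 cells generally tolerate. It is matched in the vehicle wells, and the untreated wells will reveal any solvent effect. Evaporation over two days could raise or lower edge wells on both duplicates, but it is unlikely to produce isolated threefold signals while nearly everything else stays at baseline. A look at the hit positions will check that, along with carryover from activator wells.

The compounds also meet the luciferase itself. Some inhibitors stabilise the enzyme in cells, letting it accumulate over 24 hours, and are then outcompeted by the substrate in Steady-Glo. That raises light without activating Nrf2 and repeats on both plates. Such increases are usually modest, though some reach threefold, so this could explain individual hits. It is less likely to explain the whole set, since diverse libraries commonly contain electrophiles that really do activate Nrf2.

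I would read this as a working pilot with a quiet baseline and a plausible 0.5% rate of reproducible candidate activators, or roughly 500 per 100,000 similar compounds. Before scaling up, confirm that tert-butylhydroquinone separates well from vehicle on each plate, ideally with Z′ around 0.5 or better. Retest the ten from fresh material in dose response, alongside viability and a constitutive luciferase counterscreen, and check an endogenous target such as NQO1 or AKR1C for the best. If those checks hold, proceed with the full library using the same follow-up.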